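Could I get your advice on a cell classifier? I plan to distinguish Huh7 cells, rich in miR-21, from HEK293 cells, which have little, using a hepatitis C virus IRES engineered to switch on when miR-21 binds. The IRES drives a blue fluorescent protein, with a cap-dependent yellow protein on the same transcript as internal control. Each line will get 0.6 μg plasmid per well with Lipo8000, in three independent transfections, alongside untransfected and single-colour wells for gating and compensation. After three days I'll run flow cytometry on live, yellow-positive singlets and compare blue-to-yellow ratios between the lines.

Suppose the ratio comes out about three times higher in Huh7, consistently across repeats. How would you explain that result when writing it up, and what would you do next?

The HCV IRES recruits ribosomes directly, with an efficiency that depends on host factors. Yellow corrects for transcript abundance, but not for differences in IRES versus cap-dependent translation. Could that alone give threefold? Between liver-derived Huh7 and HEK293, it plausibly could, and repeats would reproduce it faithfully.

So I'd write that the reporter distinguishes the lines threefold, with miR-21's contribution still undetermined. Next, I'd run the parental IRES and a binding-site mutant in both lines, and see whether the switch's advantage survives normalization to them. I'd also inhibit miR-21 in Huh7 and add mimic to HEK293. If the ratio falls and rises respectively, only with the intact site, you can claim sensing.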